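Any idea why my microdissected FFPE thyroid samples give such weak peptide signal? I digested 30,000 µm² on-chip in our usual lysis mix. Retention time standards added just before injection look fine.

The likeliest problem is that too little protein is being extracted and digested. Good retention time standards largely clear the LC-MS, but say nothing about the steps before they were added. At 5 to 10 µm thick, your area should give a clear signal on a sensitive low-input setup.

I'd first suspect incomplete reversal of the crosslinks, particularly if you included much colloid, which is dense, fixed thyroglobulin. Make sure dewaxing is complete, heat for 60 to 90 minutes at 95 °C, and cool before adding fresh trypsin/Lys-C. A few nanograms overnight at 37 °C and about pH 8.5 is a reasonable start. Keep the chip humid and top up the droplets, because drying stalls digestion. For hanging droplets, start with 40 minutes at 90 °C, then 25 ng of enzyme for an hour at 37 °C.

Next, the tissue may not be reaching the liquid. Static can send pieces astray or leave them on the well edge, so inspect each well after collection and again after adding buffer.

Third, peptides may be lost during transfer or loading. Keep about 0.02% DDM for steps in ordinary plastic, rinse the well once and pool the rinse, and minimise transfers. If you use C18 tips, acidify the sample and keep the tips wet.

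If your droplets hang from a Teflon chip, check your lysis mix for DDM. There it can reduce identifications, perhaps because it lowers the surface tension holding the droplet and has little adsorption to prevent. This may not hold in every lab, so compare your mix with 13 µL of plain 25 mM TEAB on matched regions.

Your existing data may separate the first three causes. Many missed cleavages suggest poor digestion. Normal trypsin autolysis peaks with almost no thyroglobulin suggest failed collection or extraction, while loss of both points to transfer. If thyroglobulin is strong and everything else is weak, you have mostly sampled colloid, and should outline the follicular epithelium and count only that towards your area.

For the next run, process the same thyroid area, a threefold larger area and a tissue that normally works, alongside a few nanograms of standard digest in an empty well. Compare that digest with a direct injection to measure handling losses. If only the thyroid fails, try another block, since prolonged fixation or acid decalcification of a calcified nodule can sharply reduce yield. If this block is your only option, pool matching regions from serial sections.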